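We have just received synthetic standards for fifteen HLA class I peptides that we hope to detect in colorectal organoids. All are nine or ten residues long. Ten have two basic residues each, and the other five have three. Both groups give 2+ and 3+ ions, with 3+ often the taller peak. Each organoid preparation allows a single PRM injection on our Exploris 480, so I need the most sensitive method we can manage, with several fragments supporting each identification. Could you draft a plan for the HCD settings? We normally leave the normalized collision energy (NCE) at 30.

Begin with the 3+ ions of the ten peptides that have two basic residues, because they are the most likely to gain. Check that your tally includes every Arg, Lys and His and excludes the N-terminal amine. When charge exceeds that tally, one proton has no basic side chain to hold it, and it probably helps the backbone split at low energy.

Pencil in about 15 or 16 for those ions, and 26 to 30 for all your others. The low twenties may feel safer when identification rests on several fragments, but a good set can already be abundant at half your normal setting. Pushing on until the precursor disappears can cost you the longest ones. One peptide may therefore need about ten units less at 3+ than at 2+. That difference rests on little evidence, so establish each value as follows.

1. Combine the standards so that no two precursors fall in one isolation window, and infuse each mixture.
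2. Fragment both charge states at every even NCE from 4 to 42. Collect five scans per energy, and randomize the order so that spray drift cannot imitate a peak.
3. Annotate the spectra, accepting only fragments of three residues or more and rejecting precursor-derived signals.
4. Average each set of five scans and sort the fragments by absolute intensity. The score is the intensity in fifth place, and the energy with the highest score wins.
5. Make sure the score is lower both above and below the winner. Calculate the gain as the winning score divided by the score at 30. A gain of 1.5 or more is clear if a one-sided Welch's test also gives p below 0.05.
6. Run the standards by LC-MS to confirm which charge dominates, and acquire reference spectra at the final energies.

Include the lower-priority precursors before you inject any organoid material. Counting sets the order of work, but some of those will improve too.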